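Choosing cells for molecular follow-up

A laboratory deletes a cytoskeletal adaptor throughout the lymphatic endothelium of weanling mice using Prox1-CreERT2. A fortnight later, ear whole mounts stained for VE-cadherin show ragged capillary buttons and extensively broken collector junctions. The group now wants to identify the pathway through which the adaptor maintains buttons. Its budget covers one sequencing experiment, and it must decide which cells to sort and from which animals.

First find out whether damaging the collectors alone reproduces the button defect. Capillaries that retain a gene can develop disordered buttons within two weeks when their collectors are severely disrupted, even in otherwise unchallenged animals. Sorting capillaries straight from the pan-lymphatic mutant could thus yield a list of responses to collector failure, which would be mistaken for the adaptor's own pathway.

Begin with a driver that targets collectors and spares capillaries. Pdgfb-CreERT2 is a candidate in the juvenile ear, although it also targets blood vessels. Map its activity with a reporter at the intended induction age, and note for every segment both its recombination status and the condition of its outlet. Use valves, blind ends and position to assign identity. Mutant collectors may express LYVE1, so they can also contaminate a sort based on that marker.

Next, compare matching segments in mutants and tamoxifen-treated control littermates. Spared capillaries within a mutant cannot define normal. For each mouse, calculate the proportions of linear, thick or reticular, jagged, and discontinuous collector junctions. Buttons are naturally discontinuous, so assess their length, spacing and orientation instead.

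The outcome guides the sequencing. If spared capillaries are abnormal, check that they are truly unrecombined, that collector injury precedes their change, and that tracer drains poorly. A local function remains possible, but it must be sought in cells from sparse or capillary-restricted deletions with healthy collectors. If spared capillaries stay normal despite collector injury as severe as in the original mutant, a secondary effect is less likely, and sequencing the original capillaries is better justified.

Mild collector injury makes a negative result hard to interpret. The secondary effect is itself documented only by images of young ear skin, with its frequency unknown and its dependence on flow unmeasured, so it needs testing in each new model.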